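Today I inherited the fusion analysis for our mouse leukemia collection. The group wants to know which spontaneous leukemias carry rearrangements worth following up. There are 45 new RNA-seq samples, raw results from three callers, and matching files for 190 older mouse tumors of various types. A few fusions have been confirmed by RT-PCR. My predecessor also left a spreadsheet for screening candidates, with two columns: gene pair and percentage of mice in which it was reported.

That spreadsheet has no column for the caller. A high percentage could mean that all three programs keep finding a pair, or that one program scatters it across unrelated mice. In the second case, I could throw away a real driver that all three detect in a new leukemia. Splitting by tumor type probably won't help if the false calls occur everywhere, and rare false calls would pass regardless. I need to rebuild from the raw files.

First I'll reconcile mouse gene symbols and match pairs without regard to order, preserving each program's orientation, breakpoints and reads.

Then comes the decision that matters most: agreement goes ahead of recurrence. A new candidate needs two of the three programs, and an older mouse counts toward recurrence only if two agreed within one of its samples. I won't insist on three, since any caller can miss a true fusion.

I'll divide those counts by the number of older mice analyzed and provisionally cut pairs above 10%. Related mice might share drivers often, so I must check that this sits well above our commonest real one. Alongside, I'll store each program's own frequency. A pair that is common in just one loses that vote, and I'll judge what the others show. I'll also look for two programs making the same mistake.

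After that, I'll remove probable read-throughs, meaning same-strand genes less than 200 kb apart, and require at least one program to report four reads. Known oncogenic pairs get rescued from the filters with two votes. Their lone detections go on a review list, however weak. Tandem duplications and intergenic breaks need a separate look if few programs can see them.

The frequency scheme rests on reasoning, and the thresholds come from human work. I'll therefore test our confirmed samples and dilutions of their RNA, excluding each mouse from its own background. Then I'll repeat without rescue and log which step loses anything real, because a novel driver would have no such protection.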